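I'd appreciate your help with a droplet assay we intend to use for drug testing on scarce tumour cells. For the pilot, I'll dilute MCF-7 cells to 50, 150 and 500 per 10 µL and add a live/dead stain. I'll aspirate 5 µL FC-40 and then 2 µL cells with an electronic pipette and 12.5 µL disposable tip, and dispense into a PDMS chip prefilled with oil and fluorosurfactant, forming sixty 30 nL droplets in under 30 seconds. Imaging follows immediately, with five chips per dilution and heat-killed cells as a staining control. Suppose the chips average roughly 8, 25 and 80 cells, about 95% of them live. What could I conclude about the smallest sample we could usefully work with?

You can load as few as about ten cells in 2 µL and recover most of them alive. Your aliquots should contain 10, 30 and 100 cells, and the traps hold 1.8 µL, predicting 9, 27 and 90. Serious sticking to the tip or other loading losses would leave a large shortfall, but you see about 90% of those values at every dilution, or roughly 80% of the cells aspirated.

Counting statistics therefore set the useful minimum for drug testing. Eight cells give only a crude response, whereas 80 estimate viability to roughly ±11 percentage points at 95% confidence. I would budget about 100 cells per condition per replicate.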